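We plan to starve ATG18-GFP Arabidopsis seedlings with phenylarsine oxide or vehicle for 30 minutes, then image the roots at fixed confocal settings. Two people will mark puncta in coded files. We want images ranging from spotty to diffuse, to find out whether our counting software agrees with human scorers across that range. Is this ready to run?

Scorer bias would be the common objection, and coding the files deals with it. I did pause over the use of puncta, which appear only when protein both binds and clusters. Signals with a double requirement can hide real activity, much as isotope exchange misses some amino-acid-activating enzymes, probably because they work forwards but scarcely in reverse. Under your drug, ATG18 stays in the membrane fraction despite looking cytosolic, so someone locating the block from images would put it too early.

That mistake, however, requires an inference from spots to binding, and you are making none. You are asking whether a program and a person see the same spots in the same picture. Bound but invisible ATG18 may well be there, and it can't change that comparison.

Run it as planned. Fix the software's thresholds beforehand, give it the same files as the scorers, and report missed and extra puncta for both the spotty and the diffuse images.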